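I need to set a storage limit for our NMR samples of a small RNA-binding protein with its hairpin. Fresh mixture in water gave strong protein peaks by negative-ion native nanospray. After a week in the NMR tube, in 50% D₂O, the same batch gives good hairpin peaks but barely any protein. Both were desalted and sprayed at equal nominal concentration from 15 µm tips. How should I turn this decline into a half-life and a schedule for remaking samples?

Your two time points differ in solvent as well as age, so they cannot give a half-life. Even intact protein can almost vanish from negative-ion spectra when D₂O is present, probably through extensive sodium attachment. RNA largely escapes, making the hairpin a misleading internal standard, and desalted samples remain vulnerable.

First, make fresh mixture in both H₂O and 50% D₂O and spray immediately. Match concentrations and tip sizes, switch polarity on each tip without retuning, and repeat. Divide the best protein peak's signal-to-noise in H₂O by its D₂O value. A large drop mainly in negative mode, accompanied by extra sodium peaks, reveals a loss that needs no ageing.

Next, compare the stored sample with fresh material in 50% D₂O. To regain some signal, give both the same ammonium acetate addition and use roughly 1 µm tips.

Base the schedule on a time course in one solvent, checked by NMR or a gel. Suppression is documented for only a few proteins, so measure yours and avoid rescaling the old intensities.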